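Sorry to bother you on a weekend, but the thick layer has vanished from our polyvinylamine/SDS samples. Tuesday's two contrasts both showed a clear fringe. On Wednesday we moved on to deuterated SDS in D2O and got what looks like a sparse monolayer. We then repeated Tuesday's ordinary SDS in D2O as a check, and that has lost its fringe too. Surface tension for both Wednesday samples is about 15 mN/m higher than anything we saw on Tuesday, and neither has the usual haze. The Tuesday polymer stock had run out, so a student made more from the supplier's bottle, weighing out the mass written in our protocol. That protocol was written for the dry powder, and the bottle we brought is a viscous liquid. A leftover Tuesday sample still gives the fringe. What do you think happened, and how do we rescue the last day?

The new stock almost certainly contains too little polymer. Liquid polyvinylamine is supplied as an aqueous solution, so weighing out the powder mass delivers only a fraction of what you need. That explains the lost haze, higher tension and sparse layer, while your repeat and the leftover sample point away from the deuterated SDS and the instrument.

Find the polymer content on the label or certificate of analysis, and divide the protocol mass by that fraction. At 10% by weight, for example, you need ten times as much. Be aware that quoted solids can include salt, and check the molecular weight, degree of hydrolysis and salt form against the powder. Match Tuesday's pH too, since it sets the polymer's charge. The liquid also brings in H2O, so fit the subphase scattering length density.

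Test one ordinary SDS sample first. If the haze and Tuesday's tension return, confirm the fringe with a short run, then measure deuterated SDS in D2O, followed by any other missing contrasts. Start those ageing as soon as the tension looks right. If only deuterated SDS in D2O still lacks a fringe, carry on and fit its coverage separately, allowing zero. That contrast sees mainly the polymer, and deuteration may also change how much thick layer forms, which you can check later by ellipsometry.

If the content is unknown, try 3, 5, 10 and 20 times Wednesday's dose and pick the best match to Tuesday. Should none work, borrow some powder or collect better statistics on the leftover sample. Keep some of Wednesday's stock, because measuring its concentration later makes those runs a useful low-polymer comparison.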